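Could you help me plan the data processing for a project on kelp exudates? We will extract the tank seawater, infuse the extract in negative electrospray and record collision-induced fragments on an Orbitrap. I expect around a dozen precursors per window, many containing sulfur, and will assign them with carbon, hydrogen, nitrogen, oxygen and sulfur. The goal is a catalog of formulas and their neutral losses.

In tandem spectra of land-derived dissolved organic matter, some precursors assigned with your five elements match losses containing phosphorus, chlorine or fluorine. This particularly affects CHOS formulas. The evidence is modest and doesn't establish the same for kelp exudates, so look in your own data. Accepting only losses that fit each formula would prevent you from ever seeing it.

Recalibrate using water and carbon dioxide losses, and hold on to unassigned peaks. Calculate all precursor-to-product differences in each window. Most importantly, search them against several thousand negative-ion reference losses that include P, Cl and F before any filtering. A tolerance of ±0.0002 Da is workable.

Read the results for strong, richly fragmenting precursors first, and check that nearly intact ones attract few matches. A conflicting match could be accidental, or could come from a buried ion or an incorrect formula. If conflicts repeat, a wider element set and higher resolution are worth trying.

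In the catalog, retain consistent formulas, call sparse results inconclusive, and enter repeatedly challenged formulas as uncertain. Leave new elements out until they are independently confirmed.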